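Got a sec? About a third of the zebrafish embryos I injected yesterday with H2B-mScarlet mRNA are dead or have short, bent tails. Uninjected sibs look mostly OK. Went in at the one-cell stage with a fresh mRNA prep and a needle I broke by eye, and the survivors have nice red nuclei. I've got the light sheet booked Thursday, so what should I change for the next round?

Most likely you injected too much, since a needle broken by eye can deliver several nanolitres and excess histone mRNA disrupts development. For the next round:

- Calibrate each needle in mineral oil over a stage micrometer. A drop 124 µm across is 1 nl. Keep the tip fine, since wide ones tear embryos.
- Try 25, 50 and 100 pg in 1 nl, with 0.05% phenol red and about 50 embryos per dose. I'd expect 25 to 50 pg to be plenty.
- Check the new prep for a clean band and remeasure its concentration. If in doubt, repurify by column or LiCl precipitation with a good 70% ethanol wash.
- Include buffer-only and uninjected siblings.

If buffer alone does damage, blame the needle or volume. If defects rise with dose, use less. If even 25 pg is toxic while buffer is fine, suspect the prep and borrow a proven batch.

For Thursday, inject two doses into a couple of clutches and mount normal-looking embryos with moderate, even fluorescence, since the brightest are likeliest to go wrong overnight. Keep some injected siblings in the incubator to distinguish injection damage from mounting or light damage. If there's no time for a trial, go with 25 and 50 pg.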